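A mouse's knees can light up on a PET scan although hardly any of the injected, radiolabelled cells are there. Dying cells release their metal label, which settles in bone. A metal-binding drug, started before injection and continued throughout imaging, gets much of the loose label excreted.

In worms, a fluorescent antibody fragment binds receptors on a neuron's surface and follows them inside. The swallowed label probably supplies much of the glow, so brightness can overstate how much receptor remains outside.

In both cases, a persistent signal records past events but is read as present location.

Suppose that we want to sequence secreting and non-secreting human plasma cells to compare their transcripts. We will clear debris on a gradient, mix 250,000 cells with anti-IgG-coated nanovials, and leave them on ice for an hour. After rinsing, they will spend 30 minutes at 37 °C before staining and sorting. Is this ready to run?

The sort assumes that a bound signal arose where it is found. Here IgG corresponds to the loose metal, and other cells' nanovials to bone. Chilled plasma cells still release some antibody, and once captured it will not wash off. As with the worm's label, the final image includes earlier events. Non-secretors will enter the positive gate and blur the transcript comparison.

The plan therefore needs an interceptor. Unlike the metal-binding drug, this one must be gone during measurement, when it would compete for the real signal.

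1. Suspend the chilled cells in 50 µL and add unconjugated anti-IgG to about 25 µg/mL.
2. Add them to the nanovials without washing, mix, add 1 mL of cold biotin-free medium, and leave on ice for an hour.
3. Rinse twice with 1 mL of cold buffer on a 20 µm strainer.
4. Collect secretion in blocker-free medium at 37 °C for only about 30 minutes, since longer capture compresses the range, then stain on ice.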